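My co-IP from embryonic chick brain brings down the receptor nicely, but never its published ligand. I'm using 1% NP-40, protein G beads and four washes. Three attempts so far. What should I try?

My best bet is that the ligand dissociates during lysis and washing, as extracellular interactions often do. First blot the input, unbound fraction, first wash and eluate for it. If it is missing from the input, check the antibody, embryonic stage and insoluble pellet, since secreted ligands often stay with the matrix. For a cleaved ligand such as Slit, probe both ends and check the whole lane, as fragments may run at unexpected sizes. Fragment recovery varies between labs and matrix retention is uncertain, so test for it by blotting a hot SDS extract of the pellet.

If the ligand is in the input, try these in order.

1. Crosslink before lysis. Treat finely minced fresh tissue with 1 to 2 mM DTSSP in PBS for two hours on ice, then quench with 20 to 50 mM Tris for 15 minutes. Reducing sample buffer releases the partners.

2. Use gentler conditions alongside this. Keep the lysate concentrated, capture for two hours and give three quick, cold washes in 0.1% NP-40 with 150 mM NaCl. Omit EDTA and include 1 mM each of calcium and magnesium, which some interactions need.

3. Change the antibody or pull down the ligand instead. Yours may compete for the binding site and capture only empty receptor.

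4. Enrich the complex. Few receptors may be occupied, so use 1 to 2 mg of protein from the region with the highest ligand expression.

Include an IgG control, and use a conformation-specific secondary if the ligand runs near 25 or 50 kDa. If it still fails, add recombinant ligand to the lysate to test whether your conditions permit binding, or try proximity ligation on sections.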